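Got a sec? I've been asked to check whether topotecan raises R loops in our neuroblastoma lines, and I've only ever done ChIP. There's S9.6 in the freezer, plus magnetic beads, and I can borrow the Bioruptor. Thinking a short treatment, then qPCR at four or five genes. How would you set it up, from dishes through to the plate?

I'd do DRIP, which is much like ChIP on purified, unfixed DNA. Start with one line, comparing 10 µM topotecan for 10 and 60 minutes with vehicle.

- Use one 10 cm dish per condition, about 70% confluent. After treatment, rinse with PBS and give each dish 15 minutes in drug-free medium at 37°C so trapped Top1 can reseal the DNA. Going straight into SDS leaves nicks that probably let hybrids unwind during extraction, which can hide an increase. That interval is a starting point, so lyse an extra treated and vehicle pair immediately to compare.
- Drain and lyse in TE with 0.5% SDS and proteinase K. Digest overnight at 37°C.
- Extract with phenol/chloroform, ethanol precipitate, spool and dissolve gently in TE. Avoid vortexing and RNase A.
- Bioruptor to 300 to 500 bp, keeping it cold and checking every few cycles (30 seconds on, 30 off).
- Treat half with RNase H, about 5 units per µg overnight at 37°C, and mock treat the rest. Save 10% of each as input.
- Incubate 4 µg DNA with 5 µg S9.6 overnight at 4°C in 500 µl of 10 mM sodium phosphate pH 7, 140 mM NaCl and 0.05% Triton.
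- Add 40 µl protein A/G beads for two hours, wash three times, elute with SDS and proteinase K for 45 minutes at 55°C, and purify.
- Run triplicate qPCRs for RPL13A and TFPT (positives), SNRPN (negative), and two targets, covering promoter and gene body because they can respond oppositely.

Look for a few percent of input at the positives, largely lost with RNase H, then do three biological replicates. If yield is poor, restriction digestion is gentler than sonication, though resolution is lower.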